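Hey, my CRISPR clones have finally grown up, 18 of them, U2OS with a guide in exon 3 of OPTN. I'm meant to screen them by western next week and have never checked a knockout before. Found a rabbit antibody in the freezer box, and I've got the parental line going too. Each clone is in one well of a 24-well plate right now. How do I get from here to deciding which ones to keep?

I'd expand all 18, freeze a backup of each, screen by western, then sequence the best candidates. Aim to keep three independent knockouts.

As each well nears confluence, split it into two wells of a 12-well plate, one for lysate and one to expand and freeze. Meanwhile, test the antibody on parental lysate, looking for optineurin at about 70 to 75 kD. Check the datasheet for knockout validation and the epitope. Ideally it binds downstream of your cut, so it can reveal shortened proteins from exon skipping or a later start codon. If the band is ambiguous, check it with OPTN siRNA or buy a knockout-validated antibody.

Wash each confluent lysate well with cold PBS and lyse in 60 to 80 µL of RIPA with protease inhibitors for 20 minutes on ice. Spin cold at full speed for 10 minutes, measure the supernatant by BCA, and heat in reducing sample buffer at 95°C for five minutes. Load 20 µg on 10% gels, with parental lysate and a ladder on each.

Wet transfer at 100 V for an hour, check with Ponceau, and block for an hour in 5% milk in TBST. Use primary overnight at 4°C (1:1,000 unless the datasheet differs), then anti-rabbit HRP at 1:5,000 for an hour, washing three times after each. Develop with ECL and take a long exposure of the uncut membrane to catch faint or smaller products, then probe for GAPDH.

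Keep clones with normal loading and no optineurin. Weaker bands suggest a surviving allele or mixed population, and new smaller bands suggest truncation. If you only get reduced bands, reclone the best by limiting dilution.

For five or six negatives, amplify about 500 bp around the cut, Sanger sequence alongside parental, and analyze with ICE or TIDE. U2OS may carry more than two alleles, and you want frameshifts in all of them. Freeze several early vials of your final three.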